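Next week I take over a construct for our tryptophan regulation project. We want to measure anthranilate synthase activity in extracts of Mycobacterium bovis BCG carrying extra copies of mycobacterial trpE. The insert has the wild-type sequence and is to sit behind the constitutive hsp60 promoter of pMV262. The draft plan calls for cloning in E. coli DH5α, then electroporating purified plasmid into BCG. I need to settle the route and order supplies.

I should build this in DH5α, just as drafted. The combination of gene and vector does ring a bell: the feedback-resistant trpE variants Ser67Ala and His170Asn consistently fail to clone in DH5α under hsp60 in pMV262. For either of those, I would electroporate the ligation directly into BCG.

My insert is wild type, though. Its enzyme is still inhibited by tryptophan, and this very gene clones in this vector and strain. Skipping E. coli would gain me nothing, and I would wait three weeks for colonies before learning whether the ligation had worked.

So I'll cut and dephosphorylate the vector, ligate the insert, and select DH5α transformants on kanamycin. After my usual digest and sequencing, I'll electroporate a correct miniprep into BCG, allow recovery without antibiotic, and select on 7H11 with 25 µg/mL kanamycin for three weeks at 37°C. That also leaves me a plasmid stock for later. I'll order the competent DH5α today.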